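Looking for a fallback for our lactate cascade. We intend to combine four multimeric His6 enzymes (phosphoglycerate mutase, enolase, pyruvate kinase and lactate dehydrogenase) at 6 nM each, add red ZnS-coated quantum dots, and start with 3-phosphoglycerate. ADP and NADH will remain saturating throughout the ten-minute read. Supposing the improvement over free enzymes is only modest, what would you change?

Best answer: Many would suspect a cofactor shortage, but yours stay saturating. Consider instead the moment when the mixture becomes cross-linked. Rapid, tight binding tends to trap whatever arrangement forms first, so timing probably controls proximity. Your four enzymes all arrive together, which may leave successive steps poorly placed and make the dots seem less useful than they are.

Try adding the enzymes to the dots in pathway order: mutase, enolase, kinase, dehydrogenase. Mix gently and allow 10 minutes after each. This can lift flux above a premix, whereas the opposite sequence can lower it. Supplying a fresh quarter of the dots before each enzyme, with 10 minutes between additions, can lift it further.

Other groups report mixed outcomes, so check both versions against your original and a dot-free control. Use triplicates, equal enzyme concentrations, one final incubation time and no shaking, then take the fastest forward.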